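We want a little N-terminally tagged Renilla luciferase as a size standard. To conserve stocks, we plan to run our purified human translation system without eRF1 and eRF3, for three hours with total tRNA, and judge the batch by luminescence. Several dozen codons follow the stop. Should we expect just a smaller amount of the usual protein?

You're dropping one route and checking only the total, which can hold steady while another route delivers something different. Cells lacking the sorting factor AP-1 still export Golgi cargo on time, but through tubules that apparently don't sort it. Your alternative is probably miscoding of the stop, so a bright batch could be a misleading standard.

Activity can remain nearly normal without release factors, apparently because ribosomes read onward, while longer products appear alongside some of the usual size. Not all labs see this, so compare small reactions with and without the factors on an anti-tag blot. Upshifted bands that survive RNase A suggest extended protein. Make the standard itself with both factors present, and confirm its size on that gel.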